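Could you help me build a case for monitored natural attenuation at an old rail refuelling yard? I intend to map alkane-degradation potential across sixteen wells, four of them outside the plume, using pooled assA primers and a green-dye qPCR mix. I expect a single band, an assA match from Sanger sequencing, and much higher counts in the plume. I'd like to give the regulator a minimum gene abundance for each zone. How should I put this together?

Your map depends on how much of the product is assA, so settle that first. Don't promise a minimum. Primers can miss variants, but the dye also counts any other double-stranded product, which pushes the other way.

Your planned checks won't resolve this. Similar lengths run together on a gel, and individually rare sequences disappear in a Sanger trace. Pooled assA primers on fuel-contaminated groundwater can pass both, although most clusters obtained by reamplifying and deep-sequencing the product cannot be confirmed as assA. That alone doesn't measure inflation, since a few target clusters could contain most molecules.

Here is what I would do.

1. Run the assay with blanks, inspect the gel, and save the reactions.
2. Clone product from one high-count well and one outside well, with no additional PCR. Sanger-sequence about 20 clones per well. If you happen to have amplicon reads already, you can total the reads in each cluster instead, allowing that reamplification can change the proportions.
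3. Run nucleotide and protein searches against a general database, and read what each hit is annotated as. A high score may belong to another gene.
4. For each well, divide the target, clearly unrelated and unmatched tallies by the total clones or reads. These shares decide what you can map.
5. Plot the outside wells as the site baseline. They may contain real assA, so their signal can't test specificity.

If the product is mostly target and there are no extra bands, map the counts as measured. If much is unrelated, they are probably inflated. Confirm any read-based finding by cloning, then try new primers and retest both specificity and coverage.

In the meantime, a correct band, matching read and clean blanks would let you tell the regulator that assA is present. Label the map "apparent copies, which may be inflated", and remove the claim of a minimum.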